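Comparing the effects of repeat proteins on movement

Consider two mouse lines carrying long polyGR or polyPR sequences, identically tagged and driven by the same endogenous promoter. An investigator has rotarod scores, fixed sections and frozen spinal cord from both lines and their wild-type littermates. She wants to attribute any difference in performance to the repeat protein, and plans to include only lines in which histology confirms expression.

This inclusion rule could eliminate a valid line. Limited evidence shows that tag and repeat antibodies can both miss long polyPR, although matched polyGR stains and short, overexpressed polyPR appears nuclear. Both stains need accessible epitope in fixed tissue, so their failures are not independent.

Base inclusion on two other measurements. Quantify RNA by RT-PCR between a shared upstream exon junction and the tag. Then measure each protein by sandwich immunoassay in cord extracted with RIPA and 2% SDS, controlling with wild type and the other line. Retain lysate-positive lines, remembering that equal transcripts do not guarantee equal protein doses.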